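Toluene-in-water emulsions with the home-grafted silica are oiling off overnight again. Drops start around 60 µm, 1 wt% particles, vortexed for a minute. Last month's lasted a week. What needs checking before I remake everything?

Check the silica dispersion first, since aggregation or a change in grafting is likeliest. Drops of 60 µm suggest little of your 1 wt% is reaching the interface. Look for sediment or floating powder, confirm the solids by drying, and sonicate before adding toluene.

Then run small vials with fresh toluene and water, matching last month's pH and salt. Compare the current silica, an ethanol-washed portion returned to water, and last month's if any remains. If washing helps, suspect free silane. If all recover, blame the liquids or dispersion.

Particles staying in the water are probably undergrafted, so try 10 to 50 mM NaCl. Those moving into toluene are overgrafted and need remaking with less silane. Before that, try 2 wt% and two minutes with a homogeniser.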